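A cleavage gel is supposed to show whether a protease has cut its substrate. I read that SPRTN can remove so little of histone H1 that cut and uncut protein run together, making real activity look absent. Labelling the end that gets removed tells them apart.

Likewise, a sizing column should reveal how many subunits a protein has, but a compact or dissociating assembly of six can elute like four, apparently confirming the published structure. Each method gives different things one position, and the familiar interpretation wins.

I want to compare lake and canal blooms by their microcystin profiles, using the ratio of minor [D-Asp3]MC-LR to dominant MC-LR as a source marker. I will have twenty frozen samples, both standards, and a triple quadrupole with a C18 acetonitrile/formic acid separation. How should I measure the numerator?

My peak could conceal a second species just as that band or column fraction does. The candidates are dmAdda isomers, short of an Adda backbone methyl. Any present would raise my ratio, and unequal amounts could suggest different sources falsely.

They can accompany MC-LR, coelute with [D-Asp3]MC-LR and supply the generic 135.1 and 213.1 ions, passing retention and ion-ratio checks. Like the end label, my signal must report the part that differs. I will quantify on 981.5 → 539.3, qualify on 375.2, and watch for the 14 Da counterparts, 553.3 and 361.2, in extracts from both waters.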